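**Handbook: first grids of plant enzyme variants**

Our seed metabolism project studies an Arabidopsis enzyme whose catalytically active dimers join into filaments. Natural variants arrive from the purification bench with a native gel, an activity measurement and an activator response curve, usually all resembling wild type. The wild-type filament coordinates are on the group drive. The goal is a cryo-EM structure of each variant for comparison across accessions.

1. **Check the residue's position even when the assays look normal.** Dimers can account for activity and activation, and gel oligomers do not guarantee filaments in ice. Count residues that support backbone contacts or reorient on assembly as interfacial.

2. **Melt variant and wild type together.** Subtract the wild-type melting temperature from the variant's. A drop adds suspicion, although weaker domain folding can also cause it.

3. **For interface variants, especially less stable ones, pick dimers first.** Tracing could miss almost the whole population. Use dimer-sized blobs, a box 1.5–2 times the dimer's length, a second pick for tetramers and no helical symmetry.

4. **Add tracing when micrographs or reference-free classes show filaments.** Some interface variants still assemble, and these warning signs rest on sparse evidence from a human enzyme.

5. **Freeze wild type in identical buffer at equal concentration.** This shows whether your conditions preserve filaments at all.

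6. **Test solubility with each ligand, then screen it separately.** Ligands can change assembly or cause precipitation.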